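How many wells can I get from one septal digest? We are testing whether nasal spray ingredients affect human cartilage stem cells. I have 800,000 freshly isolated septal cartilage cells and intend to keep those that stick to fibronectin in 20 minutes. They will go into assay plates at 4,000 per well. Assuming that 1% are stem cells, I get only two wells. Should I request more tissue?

You will probably have around 110 wells, but you can't call their contents stem cells. About half of fresh septal cells can stick, because binding extends well beyond the rare progenitors.

Use wells = 0.55 × viable input ÷ cells per well. A donor range of 35–70% gives 70–140 wells, so stock plates for 140. Check the real yield by subtracting everything in the supernatant and washes from the input, backed by a microscope count, as lost cells otherwise score as attached.

Run your ingredients on attached, unattached and unsorted cells at one passage. Once cultured, they tend to grow alike and all carry the usual stem cell markers, so stain some before culture too. Attached cells have no proven matrix advantage over unsorted ones, and there are conflicting findings on collagen and on whether unattached cells are multipotent. Compare three-lineage differentiation, collagens I and II, and three-dimensional matrix directly.

For conclusions about progenitors, clone at low density and demonstrate sustained division. Evidence here is limited and varies by lab, so check several donors yourself.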